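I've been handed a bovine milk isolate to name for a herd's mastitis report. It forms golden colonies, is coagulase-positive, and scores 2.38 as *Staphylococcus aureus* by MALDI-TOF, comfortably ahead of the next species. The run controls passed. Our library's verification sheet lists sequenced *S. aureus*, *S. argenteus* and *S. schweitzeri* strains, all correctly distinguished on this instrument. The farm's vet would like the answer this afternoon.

Could a sister species be borrowing this name? That can happen when it shares most peaks and has no library entry to compete, even while distant relatives fail. I would then stop at the genus pending sequencing.

Here the closest relatives have entries. Experience varies between labs, so local performance is the thing to check, and our sheet shows that they separate. This isolate beat the relevant alternatives, and sequencing is unnecessary. I'll log the score and library version and report *S. aureus* this afternoon.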